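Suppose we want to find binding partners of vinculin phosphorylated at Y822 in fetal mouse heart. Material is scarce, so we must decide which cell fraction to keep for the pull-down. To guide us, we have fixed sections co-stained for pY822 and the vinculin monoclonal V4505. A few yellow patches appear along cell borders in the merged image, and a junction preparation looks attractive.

If you follow the yellow, you may discard your target. Most fetal cardiac pY822 sits in cytoplasmic puncta invisible to V4505, for reasons still unsettled. Read the phospho-channel independently. Mark myocytes with alpha-actinin and junctions with N-cadherin, subtract background, and divide mean junctional signal by mean cytoplasmic signal. Authenticate the puncta by their absence in Y822F tissue or, less securely, with phosphatase and a second antibody. Then keep the cytoplasmic material and blot every fraction before choosing, since an image cannot tell you where puncta will sediment.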